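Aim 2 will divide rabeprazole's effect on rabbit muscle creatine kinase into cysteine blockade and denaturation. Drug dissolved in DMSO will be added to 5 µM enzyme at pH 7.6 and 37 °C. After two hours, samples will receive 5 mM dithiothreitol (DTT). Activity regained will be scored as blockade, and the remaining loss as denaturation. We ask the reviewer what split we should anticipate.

The scoring treats "not reversed" as "no longer attached, but damaged". That is safe only if the reversing agent removes every adduct, and your confidence that it does is imported from a different reaction environment. The same compound can form different bonds depending on what it has passed through first.

Drugs of this class form reducible disulfides after passing through acid. With no acidification in Aim 2, a well-folded enzyme carrying a stubborn adduct would be counted as denatured. The split could approach zero blockade even if blockade explained the entire loss.

I suspect that outcome, although I can't promise it for this pairing. Omeprazole-type drugs used at neutral pH leave Giardia triosephosphate isomerase with cysteine adducts that DTT fails to remove, probably C2-linked benzimidazole thioethers. Inactivation stops when DTT is added, but neither activity nor the thiol count rebounds.

Measure the two categories directly. Before and after 15 minutes with DTT, centrifuge, desalt, remeasure protein, and apply Ellman's reagent in SDS. With a 1 cm path, thiols per monomer equal ΔA412/(13,600 × molar monomer concentration). Recovery of both thiols and activity suggests a disulfide, recovery of thiols alone suggests lasting damage, and recovery of neither suggests a resistant adduct. Score a loss as denaturation only where circular dichroism or size exclusion supports it.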